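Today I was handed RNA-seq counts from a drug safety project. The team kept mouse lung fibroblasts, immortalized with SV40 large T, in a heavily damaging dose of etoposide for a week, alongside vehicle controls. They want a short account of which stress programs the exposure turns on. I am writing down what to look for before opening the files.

Expression profiles from large T cells can still carry a p53 signature, because the protein is restrained while its gene remains. If I dismissed that pathway in advance, I might discard a leading response or credit it to something else.

I need to confirm that Trp53 is intact and that damage really persisted all week. If so, my working prediction is higher Cdkn1a, probably higher Mdm2, and loss of proliferation. That expectation comes from limited evidence on sustained telomere uncapping, so applying it to a drug is an extrapolation I have to test.

I will rank the genes, treated versus vehicle, and check enrichment of the Hallmark p53 and senescence sets. Since Cdkn1a has other inducers, I want Mdm2 and Gdf15 to back it up. I will request qPCR for magnitude and a colony assay for cells that keep growing. Only then will I consider whether large T explains anything missing. Even a clear signature would leave p53 dependence unproven and partial dampening possible.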